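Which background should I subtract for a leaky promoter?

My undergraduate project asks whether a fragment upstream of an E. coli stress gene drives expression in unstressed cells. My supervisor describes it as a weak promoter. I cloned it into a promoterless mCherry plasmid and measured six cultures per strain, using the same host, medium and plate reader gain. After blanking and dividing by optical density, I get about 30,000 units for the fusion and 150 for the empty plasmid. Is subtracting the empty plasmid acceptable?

The detail that decides this is that your fusion is about 200 times brighter than the empty plasmid. Whatever the promoter's reputation, its signal is far above background, and ordinary subtraction is fine.

Empty vectors become misleading when the test construct reads close to them, within a factor of a few. Cloning a fragment can itself raise or lower background expression, so a faint promoter may end up level with the control. In that range, you would compare against the identical fragment carrying inactivating −10 substitutions, and leave the question open until you had done so.

Here, losing the entire background would alter your estimate by only 150 units in 30,000. Even tripling it would make a difference of about one percent, which would not affect your conclusion.

Go ahead and report 30,000 − 150, or roughly 29,850 units, with a standard error of √(SE of fusion² + SE of empty plasmid²). Show both original means as well, and state that the fragment drives expression from this plasmid in unstressed cells.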